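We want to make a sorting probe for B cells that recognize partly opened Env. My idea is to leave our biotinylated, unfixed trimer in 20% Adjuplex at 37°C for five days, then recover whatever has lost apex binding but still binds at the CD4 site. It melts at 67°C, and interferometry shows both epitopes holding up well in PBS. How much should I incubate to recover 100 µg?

Do not scale up yet, because that population may never accumulate. Carbomer-lecithin can eliminate apex and CD4-binding-site recognition together within three days, even in thermostable trimers. Budget for no usable probe on day five.

Test a small batch at 0, 2, 6, 12, 24, 48 and 72 hours. Express each signal as a percentage of its untreated starting value, alongside an open-form antibody and native gels. Proceed only if CD4-site binding persists while open forms appear. Otherwise use a deliberately open construct. Saponin is gentler, leaving about half the binding after a week, but does not guarantee opening.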